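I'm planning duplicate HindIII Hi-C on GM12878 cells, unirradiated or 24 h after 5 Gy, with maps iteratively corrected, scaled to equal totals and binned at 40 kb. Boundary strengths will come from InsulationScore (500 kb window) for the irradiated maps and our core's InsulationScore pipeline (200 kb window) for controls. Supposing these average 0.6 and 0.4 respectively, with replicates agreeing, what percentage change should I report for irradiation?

The arithmetic gives a 50% increase, but could the scoring itself produce that difference? Here it could, because the window changes along with the treatment. At 40 kb resolution, a 200 kb window spans five bins and a 500 kb window about twelve. They average contacts over different distances, giving insulation minima of different depths and partly different boundary calls. Larger windows often give deeper minima at strong TAD boundaries, so even one map scored both ways could show a gap like yours.

Iterative correction and equal totals won't remove this effect. Agreement between replicates doesn't help either, since each pair shares its window. Nor is there a fixed conversion between the two scores.

You need no extra libraries. Run all four maps through one pipeline with the same window, delta span, normalisation and filters, and compare strengths at a common set of boundaries.

Report no percentage from 0.6 and 0.4. The size and even the direction of any radiation effect must come from the rescored maps.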